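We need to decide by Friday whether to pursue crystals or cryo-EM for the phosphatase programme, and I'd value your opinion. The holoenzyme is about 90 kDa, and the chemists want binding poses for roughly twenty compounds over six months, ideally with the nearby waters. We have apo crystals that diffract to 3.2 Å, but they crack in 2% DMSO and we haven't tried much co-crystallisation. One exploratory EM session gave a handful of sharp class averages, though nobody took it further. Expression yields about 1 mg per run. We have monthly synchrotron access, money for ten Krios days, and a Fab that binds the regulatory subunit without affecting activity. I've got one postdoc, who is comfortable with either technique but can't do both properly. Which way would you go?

I'd go with crystals. Twenty poses with waters need about 2.2 Å or better, and ten Krios days leave little room to optimise a 90 kDa target and collect that series.

Your present crystals won't do, so screen for a new form by co-crystallising with your tightest compound, with and without Fab, and microseeding from the apo crystals. At 10 mg/mL and 100 nL per drop, each preparation covers about eight plates. Add compound to dilute protein before concentrating to keep DMSO low. Try the catalytic subunit alone if it contains the whole site.

Give this eight weeks. If nothing reaches about 2.5 Å, switch to EM with the Fab for added mass, test it in one Krios day, and warn the chemists to expect fewer poses and few waters.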